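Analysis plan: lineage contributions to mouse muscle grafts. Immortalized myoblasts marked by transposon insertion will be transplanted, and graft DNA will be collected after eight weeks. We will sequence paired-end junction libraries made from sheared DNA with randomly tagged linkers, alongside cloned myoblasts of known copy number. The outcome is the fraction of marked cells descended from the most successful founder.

We will map with BWA-MEM and accept reads on mapping quality, an exact three-base genomic match at the junction and at least 60 aligned bases. A 95% BLAT identity rule could silently remove the winning founder, because all its reads share any local difference from the mouse reference. Since evidence for this is limited to one line, we will confirm that every k-copy control yields k sites near 1/k. Each site's abundance will be its distinct tags over the all-site total, cross-checked against reads. Shear lengths saturate in dominant clones and understate them even after correction.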